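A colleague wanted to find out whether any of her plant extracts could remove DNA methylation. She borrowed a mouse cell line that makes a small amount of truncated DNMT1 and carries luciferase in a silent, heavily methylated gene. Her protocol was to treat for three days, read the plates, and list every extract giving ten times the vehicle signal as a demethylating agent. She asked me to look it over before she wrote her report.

That list could credit extracts with demethylation they never caused. Scarce, truncated DNMT1 can maintain methylation while silencing weakens, probably because it recruits histone-modifying repressors poorly. Inhibiting EZH2, EED or class I HDACs can then raise a reporter tenfold or more with methylation unchanged. She should bisulfite-sequence the promoter after treatment and call an extract demethylating only if methylation falls. The evidence comes from one human cell background, so she should also test tazemetostat and mocetinostat alone in her line and its parent, expecting much weaker parental responses.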